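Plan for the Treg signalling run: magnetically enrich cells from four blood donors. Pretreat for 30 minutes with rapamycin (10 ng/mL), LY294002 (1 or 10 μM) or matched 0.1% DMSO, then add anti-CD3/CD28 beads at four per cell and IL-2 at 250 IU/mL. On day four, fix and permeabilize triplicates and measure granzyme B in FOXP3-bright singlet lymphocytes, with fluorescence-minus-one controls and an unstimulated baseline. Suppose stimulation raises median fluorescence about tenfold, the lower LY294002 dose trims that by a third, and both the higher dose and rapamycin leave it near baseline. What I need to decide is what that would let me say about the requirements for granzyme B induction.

My first thought is whether four days of inhibitor could simply leave dying cells that stain poorly. To pull a tenfold rise back to baseline, they would have to make up at least half of the gate while keeping lymphocyte scatter and bright FOXP3. That seems unlikely. Rapamycin at about 11 nM is below concentrations routinely used to expand human Tregs with beads and IL-2. LY294002 at 10 μM may cost some cells, but fewer cells would not by itself lower the median among survivors. A fixable viability dye would document this.

Next I wonder about the gate. FOXP3 identifies Tregs best in resting blood, where conventional T cells express little of it. These cultures are activated, and conventional cells carried through magnetic enrichment can acquire both FOXP3 and granzyme B. Still, their FOXP3 is generally lower, and they would have to approach a majority of the bright gate to create this median shift. With reasonable starting purity, I would not expect that.

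Finally, I ask whether the drugs identify two separate requirements. LY294002 inhibits mTOR as well as PI3K at low micromolar concentrations, so the full effect at 10 μM could partly duplicate that of rapamycin. The one-third reduction at 1 μM fits PI3K involvement but cannot separate the targets. This limits how firmly I can name PI3K, while leaving the rapamycin result intact.

I would say that granzyme B induction in FOXP3-bright cells by CD3/CD28 plus IL-2 requires rapamycin-sensitive mTOR signalling and is dose-dependently blocked by LY294002, consistent with dependence on the PI3K–mTOR pathway. That requirement could operate through cell growth and differentiation, so I would not claim direct control of the gene. To establish a requirement for PI3K itself, I would add a selective PI3Kδ inhibitor.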